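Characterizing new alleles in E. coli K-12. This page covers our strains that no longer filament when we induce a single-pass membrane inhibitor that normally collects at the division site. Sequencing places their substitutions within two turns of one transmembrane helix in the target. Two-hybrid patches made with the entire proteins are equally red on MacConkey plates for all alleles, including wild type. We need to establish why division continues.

Image the inhibitor in the mutants and retest binding with its targeting segment before proposing an overactive or tolerant target. Entire proteins can give matching patches even when recruitment has been lost.

1. Replace the chromosomal gene with each allele, because remaining wild-type target could recruit inhibitor and hide the defect.
2. Score the percentage of independently labelled rings that contain fluorescent inhibitor. The second label distinguishes failed recruitment from missing rings.
3. Blot the fusion, since cleavage or low abundance can mimic lost localization.
4. Select a stable truncation that still reaches midcell, even if it causes no filamentation, because the probe only needs to report targeting. Skip the fragment assays if none localizes.
5. Patch fragment and entire inhibitor against every target, since the fragment may reveal a hidden difference. Check by co-immunoprecipitation, as colour is qualitative.
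6. Compare lengths without induction, because hyperactivity usually shortens cells.

Record impaired recruitment when localization is lost, fragment binding falls and length is normal. Follow up activation or tolerance when rings stay occupied or cells are short.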